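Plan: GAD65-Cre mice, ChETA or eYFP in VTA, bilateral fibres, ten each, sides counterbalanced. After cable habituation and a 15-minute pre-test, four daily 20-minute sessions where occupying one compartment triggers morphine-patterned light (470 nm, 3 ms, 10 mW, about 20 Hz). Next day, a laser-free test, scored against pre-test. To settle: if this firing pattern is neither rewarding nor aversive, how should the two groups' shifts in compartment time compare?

A neutral pattern should leave both groups with shifts near zero and no reliable difference between them. Any drift from habituation, the cable or visible light should be shared by ChETA and eYFP mice.

Driving VTA GABA neurons could alter movement, and mice that slow down under stimulation would linger on the paired side without liking it. That could distort occupancy during the four conditioning sessions. However, the score compares two sessions with the laser off, and acute motor effects should be long gone a day after the last stimulation. Unequal occupancy could leave one side slightly more familiar, but after the pre-test and 80 minutes of free access, neither should be novel. Counterbalancing covers fixed side preferences.

The straightforward prediction holds. ChETA and eYFP mice should show similar, small changes in paired-compartment time, with individuals scattered in both directions and no group-by-session interaction. A clear ChETA-specific shift on the test day would indicate learned preference or avoidance.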